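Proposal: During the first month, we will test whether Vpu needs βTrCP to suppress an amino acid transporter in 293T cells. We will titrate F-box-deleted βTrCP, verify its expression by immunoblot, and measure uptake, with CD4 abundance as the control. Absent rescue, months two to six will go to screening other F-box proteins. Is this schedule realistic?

Review: Failure to express the construct is an obvious risk, but the immunoblot will reveal that. The schedule's weak point is a branch taken on a negative result, backed by a control with a different substrate and a different measurement. An inhibitor can preserve one protein without restoring the function of another, even when the same enzyme governs both. A strong CD4 band beside unchanged uptake could thus launch five months of searching for a ligase already in hand.

Dominant-negative βTrCP can give just this false negative across a whole titration. The evidence comes from one adaptor and the mechanism is unknown, but that adaptor is Vpu.

Please move the decision point until after a double βTrCP knockout has been tested. Allow time to sequence every allele, and for slow growth after βTrCP2 loss. Budget for two separate add-back lines, since the paralogs may differ and Vpu depends mostly on βTrCP2. Measure uptake in each line without Vpu, with wild type and with the ligase-binding serine mutant. Because that mutant may also lose AP-1/AP-2 contacts, a residual difference from wild type does not by itself point to another ligase. Schedule the wider screen only if suppression survives in a verified knockout that rescues CD4.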